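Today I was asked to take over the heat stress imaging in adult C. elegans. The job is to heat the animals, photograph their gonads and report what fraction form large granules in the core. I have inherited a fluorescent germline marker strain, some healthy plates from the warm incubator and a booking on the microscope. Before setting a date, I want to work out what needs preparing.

The preparation that matters most starts at hatching. People keep these strains warm to limit silencing, but an upbringing at 24°C all but removes the large core granules I am meant to count. Using the inherited adults could give me a convincing false negative, because their oocytes would still form granules and a heat-shock reporter would still turn on.

I will therefore hatch and feed a fresh generation at 20°C, since I cannot assume that cooling adults resets them. Should the marker go dark, I will need a knock-in or CGH-1 staining.

After picking mid-L4s, I will wait 18–20 hours at 20°C, put sealed, seeded plates in a 31°C bath for three hours and image at once. Each core gets a score of large, small or none, ignoring perinuclear P granules. Oocytes get their own column.

Roughly nine in ten heated worms should have large core granules, against hardly any unheated ones. The rearing effect has not been widely tested, but heating siblings raised at each temperature would show me whether it holds here.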